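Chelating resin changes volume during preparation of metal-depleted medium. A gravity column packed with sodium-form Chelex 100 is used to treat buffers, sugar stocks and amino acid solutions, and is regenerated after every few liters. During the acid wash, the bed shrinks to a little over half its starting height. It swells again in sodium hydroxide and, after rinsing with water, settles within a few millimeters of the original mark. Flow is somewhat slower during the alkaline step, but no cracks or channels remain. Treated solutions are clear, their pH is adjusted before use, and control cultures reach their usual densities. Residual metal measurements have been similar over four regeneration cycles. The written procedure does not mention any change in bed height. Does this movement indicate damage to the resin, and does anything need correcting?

No, this is normal behavior for Chelex 100, and nothing needs correcting. The resin is lightly cross-linked, so its volume depends strongly on its ionic form. Acid protonates the iminodiacetate groups and the beads lose water, shrinking to roughly half their sodium-form volume. Sodium hydroxide restores the charge and they swell again, which also explains the slower flow during that step.

A bed that returns to its mark without channels, along with steady residual metal measurements over four cycles, is good evidence that regeneration is working.

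Carry on as you are, leaving enough headroom for swelling and keeping the bed covered with liquid. Calculate wash volumes from the swollen bed so they stay consistent. If the alkaline step becomes inconveniently slow, gently resuspend the resin with an acid-washed plastic rod and let it settle. Repacking is only needed if channels persist, and replacement if residual metals climb despite regeneration.

It is worth adding a line to the procedure saying that the bed shrinks by nearly half in acid and recovers in alkali. Your original mark is also a handy check that conversion back to the sodium form is essentially complete.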